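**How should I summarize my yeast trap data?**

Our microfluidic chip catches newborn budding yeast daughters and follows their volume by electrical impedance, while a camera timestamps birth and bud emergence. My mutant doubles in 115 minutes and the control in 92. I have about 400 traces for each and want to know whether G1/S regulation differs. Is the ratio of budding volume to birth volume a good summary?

A trapped daughter grows throughout a wait that depends on her birth size but hardly on growth rate, at least for doubling times of 86–124 minutes. Your log ratio equals growth rate times that wait, so it will drop about 20% with timing intact, mimicking a lost inhibitor or hiding a delay.

Use the timestamps. Within shared birth-volume bins, take mutant minus control median G1 duration, then average across bins. Extending this rule from nutrients to mutations is an assumption, so check that control timing holds on your chip with a slower carbon source.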